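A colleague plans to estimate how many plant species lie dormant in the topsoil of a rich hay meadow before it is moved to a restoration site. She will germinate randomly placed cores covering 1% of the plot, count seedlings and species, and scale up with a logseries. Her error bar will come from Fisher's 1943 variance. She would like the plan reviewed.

Cores catch common species and miss many rare ones, so the total is an extrapolation. Even with perfectly logseries abundances, its real standard error at this sampling fraction is roughly three to five times Fisher's.

Start with the area-based variance, which gives about 95% coverage under that model. For s species, n seedlings, cored area a and plot area A, solve s = α ln(1 + n/α). Calculate ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Coverage for clumped seeds is unproven, so check the fit, state the logseries assumption and report S ± 1.96√Var(S).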